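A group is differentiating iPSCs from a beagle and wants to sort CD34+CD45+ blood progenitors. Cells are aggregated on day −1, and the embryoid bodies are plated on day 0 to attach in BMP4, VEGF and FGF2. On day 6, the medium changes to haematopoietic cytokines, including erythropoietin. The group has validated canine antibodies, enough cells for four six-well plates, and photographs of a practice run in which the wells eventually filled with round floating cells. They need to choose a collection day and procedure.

Schedule the sort for day 7 after plating, with day 6 as the alternative. The reason follows from how these cultures make blood cells.

CD34+ endothelial-like cells become enriched on days 3–5. Around days 6–7, round cells start detaching and CD34+CD45+ cells are most evident, although the cytokines have only just arrived. This state is brief. By day 9, double-positive cells can be gone, while CD45+ cells persist and increasingly erythroid floating cells accumulate until about day 18.

The quantity to maximise is therefore:

Yield per well = viable cells per well × CD34+CD45+ fraction.

The first term grows, but the second falls towards zero, so crowded wells can yield almost nothing. The day 12 harvest familiar from human cultures is about five days late, and even sampling days 9–15 can miss everything. The procedure follows from this.

1. Stain pilot wells daily on days 5–9, calculating yield separately for floating and adherent cells.
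2. If only one sorting session is available, stagger platings to reach days 6, 7 and 8 on that date. Expect to collect about a day after round cells first appear.
3. Retain floating cells at the day 6 medium change. At harvest, pool them with the gently dissociated adherent layer unless the pilot indicates otherwise. Both are untested precautions against losing emerging cells.
4. Sort live, single, double-positive cells. CD34 alone admits endothelial-like cells, and CD45 alone admits more differentiated blood cells.
5. To obtain more cells, plate more wells.
6. Score methylcellulose colonies after 14 days. Expect mainly small erythroid colonies, with some macrophage and mixed ones. Call the cells primitive-like progenitors, because these markers do not establish definitive stem cell identity.

This timing rests on one protocol and apparently one line, and sorted yields are not established. Confirm it in the beagle line, and remap it for stromal co-culture, erythropoietin-free media or definitive protocols using Wnt activation and Activin inhibition.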